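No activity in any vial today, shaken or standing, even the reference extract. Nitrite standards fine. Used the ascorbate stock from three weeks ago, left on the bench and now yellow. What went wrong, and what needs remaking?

The ascorbate has almost certainly gone off. It oxidises in solution over hours to days at room temperature, and the yellow colour comes from its breakdown products. A dead electron donor explains why every vial failed, including the reference, while the good standards show that your nitrite detection reagents are working.

Discard the stock and any premix made from it. Make fresh 0.5 M sodium ascorbate, which is 99 mg per mL, in degassed water, and keep it capped, dark and on ice. It should be colourless or nearly so. If you use ascorbic acid, bring it to about pH 7, since acidifying the assay can destroy nitrite chemically. If you use a mediator such as PES or PMS, remake that too if it is old or has seen much light. The nitrite standards and colour reagents can stay.

Before using more samples, run the reference extract with fresh ascorbate, the reference with a little of the old stock saved for comparison, and a fresh mix without extract. Activity in only the first confirms the diagnosis. If you have DCPIP, titrating diluted old and fresh stocks against it is quicker, as the spent stock will bleach much less dye.

If fresh reagents don't restore activity, suspect oxygen next, and check the gas supply, septa and buffer degassing. Then check the buffer pH and that nothing was omitted from the mix. Finally, try an untouched aliquot of reference extract, particularly if all today's extracts were thawed or stored together.

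From now on, make ascorbate on the day, or freeze single-use aliquots at −80 °C. Weighing dry portions into tubes in advance makes this painless. Fresh ascorbate can suppress Griess colour more than the spent stock did, so prepare your standards in the new assay mix. Also look back at the reference rates from other runs using that bottle, and repeat any where they had started to fall.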